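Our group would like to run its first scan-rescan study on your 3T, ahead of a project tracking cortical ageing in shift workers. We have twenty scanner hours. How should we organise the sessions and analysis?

I'd scan 18 people twice, one to two weeks apart, in 30-minute slots. That leaves two hours for piloting and rebooking. Confirm slot lengths and ethics cover with the facility first.

- Recruit people of the ages you will study, including shift workers.
- Use the main study's exact protocol and coil, with a 0.8 to 1 mm MPRAGE. Acquire it twice per visit, repositioning in between, to separate immediate measurement error from day-to-day variation.
- Match time of day, caffeine and hydration, and scan at least 48 hours after a night shift, since sleep loss can affect the measurements.
- Check for motion while the person is still on the table.
- Process with one version of FreeSurfer's longitudinal stream, entering each scan separately, and inspect the surfaces.
- Report within-person standard deviation, absolute-agreement ICCs with confidence intervals, and Bland-Altman plots for global thickness and a few prespecified regions.

If you also need diffusion or FLAIR, use 12 people in 45-minute slots, accepting less precise estimates.

Base the main study's power calculation on the between-day error in millimetres, plus the variance in thinning rates from several comparable cohorts with long follow-up. A high ICC for thickness doesn't mean change will be reliable, because people's differences in annual thinning are usually well below rescan error. Global thickness will have less error, but averaging also shrinks those differences, so its change may be little more reliable than a typical region's. Expect to need several years of follow-up, and ask now about planned scanner upgrades.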